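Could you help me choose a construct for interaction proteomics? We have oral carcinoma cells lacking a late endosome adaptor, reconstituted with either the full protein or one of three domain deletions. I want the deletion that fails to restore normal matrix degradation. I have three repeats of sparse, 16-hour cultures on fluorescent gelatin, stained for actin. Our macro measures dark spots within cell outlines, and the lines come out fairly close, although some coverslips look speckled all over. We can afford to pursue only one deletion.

The speckling across whole coverslips matters, because your macro ignores everything beyond the cell edge. An endosomal adaptor could control the release of protease on vesicles, which can change distant degradation much more than local degradation. A deletion could look rescued beneath cells and still be badly defective. Switching to total spots per cell would blur that difference, so reanalyse before choosing.

1. Confirm that density was comparable across lines, since more cells can produce more distant spots.
2. Threshold actin and fill the holes. Subtract this mask from the field to obtain cell-free area.
3. Detect spots across the entire image, with one threshold and size limit checked against blind manual counts. Preserve the small ones, and measure degraded area in each compartment if they merge.
4. Incubate a coverslip without cells to estimate false spots. If outside counts do not exceed it, your present measurements suffice.
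5. For every repeat, calculate 100 × cells with underlying spots ÷ all cells, underlying spots ÷ degrading cells, and outside spots ÷ cell-free area. Compare each deletion with the knockout and the full rescue on all three.
6. Track the lines on the same gelatin every 10 minutes for 16 hours. If those with more distant spots are no faster, longer journeys are an unlikely cause, though more active cells can still leave more footprints.
7. Run zymography and immunoblots on serum-free conditioned medium, loaded by cell count. Look for the candidate protease and CD63 at distant spots and in pelleted vesicles. Then deplete the protease and repeat the three readouts.

Send the deletion that reproducibly resembles the knockout on a readout that the full protein restores. Evidence for how widely the two compartments diverge comes from few cell lines, so let your own repeats decide which one matters here.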